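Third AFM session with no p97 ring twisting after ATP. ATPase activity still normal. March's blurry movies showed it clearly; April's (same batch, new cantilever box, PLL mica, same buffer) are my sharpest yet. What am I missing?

Your sharpest movies may be sharp because the rings can no longer move. PLL grips strongly and may lock the subunits in place or bind the negatively charged ATP, while the ATPase assay only reports on protein in solution. If PLL was new in April, it is my clear first suspect, and some of March's blur was probably the mobility you need.

Go back to the exact March surface. If you need PLL, try tenfold and hundredfold dilutions, coat for a minute or so and rinse well. Choose the weakest attachment that keeps rings in view, and accept a little wobble. To recover detail, align and average about ten rings at matched times after ATP arrives. If they cycle out of step, group them by twist state instead, or averaging will erase the motion.

The new cantilevers come second, since stiffer levers can suppress motion at your old settings. Check the model and thermal spring constant, use a free amplitude of about 1 to 2 nm, and keep the setpoint near 90% of that.

One session should separate these. Use the same new lever on the March surface and on April's PLL. If twisting returns only on the former, you have your answer. If neither works, try a lever from the old box, then fresh Mg-ATP mixed thoroughly into the cell.

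Compare ring heights and appearance between months as well, because PLL may favour the opposite face and hide the motion. If no surface gives both retention and twisting, tether tagged p97 sparsely to a supported bilayer.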